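A microbiologist would naturally assume that a gene works whenever its variable repeat preserves the reading frame. Yet three extra bases add an amino acid, which can disable the enzyme for unknown reasons. Checking only a prerequisite counts some failures as successes.

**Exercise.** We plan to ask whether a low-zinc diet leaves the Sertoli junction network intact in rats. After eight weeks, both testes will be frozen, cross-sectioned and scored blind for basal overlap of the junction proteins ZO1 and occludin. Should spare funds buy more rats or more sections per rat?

**Solution.** Basal overlap, like the reading frame, is only a prerequisite. The junctions must also join into a mesh, which sections cut edge-on. In mice, both proteins can colocalize basally when that mesh is fragmented, so sections cannot establish even gross integrity. Rats share the geometry, so suspect that either purchase could merely add confidence to a false "normal".

Spend first on a whole-mount pilot. Tease out fresh tubules, stain for ZO1 and collect confocal stacks through the near wall. Start from the mouse fixation, 1% paraformaldehyde in PBS with 2 mM CaCl₂ for five hours at 4°C, and confirm that control rats show connected outlines. Then add animals, reserving one testis from each for surface views of several tubule regions.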